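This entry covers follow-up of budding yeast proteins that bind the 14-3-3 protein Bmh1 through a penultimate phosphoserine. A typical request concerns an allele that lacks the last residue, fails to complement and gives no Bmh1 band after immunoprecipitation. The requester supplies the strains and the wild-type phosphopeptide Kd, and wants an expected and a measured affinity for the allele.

1. Predict 3 to 25 times the parent's Kd, even with a blank blot. Cellular occupancy is roughly f × P/(Kd + P), for phosphorylated fraction f and excess Bmh1 concentration P. The deletion can impair both terms, whereas synthetic peptide arrives fully phosphorylated.

2. Measure the affinity, because that multiplier comes from few tails and may not transfer. Titrate 10 nM labelled phosphopeptide with 1 nM to 100 µM Bmh1, alongside unphosphorylated peptide. Fit signal = baseline + amplitude × P/(Kd + P).

3. Determine f separately, since the titration cannot reveal it. Use phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls. Keep kinase comparisons short, because long incubations conceal slow phosphorylation.

4. Test any adjacent phosphosite with singly and doubly phosphorylated peptides, because an extra phosphate can suppress binding.

5. Include a weak but functional native motif in the same assay. The inactive allele may well bind more tightly, in which case affinity alone cannot explain its phenotype.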